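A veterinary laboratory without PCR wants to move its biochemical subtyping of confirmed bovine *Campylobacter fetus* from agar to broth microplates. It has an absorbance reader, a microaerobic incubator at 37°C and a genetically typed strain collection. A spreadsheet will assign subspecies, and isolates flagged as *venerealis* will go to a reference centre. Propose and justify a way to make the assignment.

**Model answer.** An automatic rule will dismiss some isolates before anyone checks them independently. If it describes only typical positives, atypical ones will be lost systematically. Thus, requiring measurable particles from antigen-peptide fusions can discard vaccine candidates that look unassembled yet immunize well.

The equivalent requirement here would be inhibition by the traditional 1% glycine. On agar, *venerealis*, including biovar intermedius, can tolerate up to 1.1%. Copying that test into broth would probably leave some notifiable infections unflagged, although the limit in liquid may differ.

The spreadsheet must therefore never assign subsp. *fetus* from growth at 1% alone. Start with duplicate wells at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, using a standardized inoculum and uninoculated blanks. Run typed *fetus*, classical *venerealis* and several intermedius strains in broth and on agar. All should grow without glycine, and only *fetus* above 1.1%. If broth fails this check, stay with agar. If it passes, record each isolate's highest tolerated concentration and assign presumptive *fetus* only above 1.1%.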